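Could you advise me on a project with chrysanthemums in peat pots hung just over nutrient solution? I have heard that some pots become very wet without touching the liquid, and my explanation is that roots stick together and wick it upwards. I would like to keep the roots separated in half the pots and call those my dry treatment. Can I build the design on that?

Wicking is the likely explanation, but it is not certain enough to define a treatment, and pots with separate roots cannot be assumed dry. The wetness itself is known for 'Euro' in 5 cm compressed peat cubes, 1–2 cm over stirred solution at 75–95% humidity. Bundled pots can exceed 70% water by volume, whereas some new transplants hold under 30%. Those pots also differ in age and root contact, either of which could explain the contrast.

Begin by recording gap and pot height. Without lifting the pots, which can create bundles, sort them into those with no immersed roots, separate roots or a continuous wet bundle. Oven-dry spares of each kind early on and after establishment, taking percent water as 100 × grams lost / volume in cubic centimetres. Report each kind's frequency, moisture and age.

Then test your explanation. Match bundled pots for age, gap and moisture, hold the roots apart but still immersed in a random half, and probe moisture for several days. Drying relative to the undisturbed half points to the bundles. Adopt separation as your dry treatment only once you have seen that drying.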